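I would have taken unchanged methane production under the inhibitor BES to mean that methanogenic microbes contribute nothing. But in oxygenated lake water BES can also stimulate production, possibly through photosynthetic bacteria, which could hide the inhibition.

Likewise, when the nuclease inhibitor mirin restores reversed DNA replication forks, I would have counted them all as saved from degradation. Yet mirin may also encourage their formation. Both readings credit one process with everything a reagent does.

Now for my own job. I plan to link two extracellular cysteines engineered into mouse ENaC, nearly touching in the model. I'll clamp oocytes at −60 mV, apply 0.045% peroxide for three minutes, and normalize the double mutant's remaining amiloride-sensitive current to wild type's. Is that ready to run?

I too am giving a whole difference one explanation, so any second action that my control lacks gets counted in. Wild type lacks both engineered thiols. If attacking just one lowers current, I'll overestimate linking, erring as with mirin and opposite to BES.

Peroxide can indeed inhibit ENaC strongly through one unpaired cysteine, possibly by overoxidizing it, and DTT doesn't undo that. I'll add both single mutants and look for excess loss that resists 10 mM DTT. On fresh cells of all four constructs, I'll try 1 µM copper sulfate for about 40 seconds, which can link a pair without inhibiting the controls. That's known for only one pair, so I'll use copper's number if its effect is confined to my double mutant, survives washing and reverses with DTT.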